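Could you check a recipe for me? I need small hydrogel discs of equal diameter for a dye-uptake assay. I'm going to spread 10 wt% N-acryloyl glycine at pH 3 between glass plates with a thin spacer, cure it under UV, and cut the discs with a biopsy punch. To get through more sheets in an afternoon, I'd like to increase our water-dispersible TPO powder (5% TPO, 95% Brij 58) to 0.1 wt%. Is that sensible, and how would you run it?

Raise the powder to 0.1 wt%, just as you propose. In a film with 10 wt% monomer, that cuts the gel time roughly in half.

The time to avoid this loading is when particles get their size from droplets forming at a nozzle. In a coaxial glass device running 25 wt% N-acryloyl glycine into oil, it gives a size coefficient of variation of more than 50%, probably through the surfactant's effect on the oil–water interface. There I would tell you to use 0.001 wt% and allow about 20 minutes of UV. Your discs get their diameter from a punch after the sheet has set, so that problem cannot arise.

Here is how I would make them.

1. Weigh 2.0 g of monomer and 20 mg of powder, include any crosslinker your recipe normally uses, and bring the total to 20 g with water, adjusting to pH 3.
2. Stir away from bright light until the mixture is even.
3. Fill the space between clean plates without trapping bubbles, and clamp them evenly against the spacer.
4. Place the mold at a fixed distance from the lamp, with the whole sheet illuminated.
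5. Use the first sheet to choose your exposure. Continue beyond the point where it first gels, since polymerization is still going on then, and confirm that it lifts off in one piece.
6. Wash the sheets to remove leftover monomer and surfactant, and let them finish swelling in your assay buffer.
7. Punch the discs from the swollen sheets, avoiding the edges, and check the thickness of a few.

Going to 25 wt% monomer would make the sheets gel within seconds, but it would also give you a different material for the dye to enter. Stay with your 10 wt% formulation and cast the sheets with 0.1 wt% powder.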